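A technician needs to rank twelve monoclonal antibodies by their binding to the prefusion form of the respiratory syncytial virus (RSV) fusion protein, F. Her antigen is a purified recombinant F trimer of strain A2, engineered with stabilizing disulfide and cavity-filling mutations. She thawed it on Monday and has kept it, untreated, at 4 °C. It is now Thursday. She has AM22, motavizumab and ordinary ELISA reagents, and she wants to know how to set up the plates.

Use the refrigerated protein as it is, and titrate all twelve antibodies against the same amount of it. An ordinary ELISA suits this job.

Three days in a refrigerator would matter greatly if the antigen were unfixed virus. The F on virions refolds spontaneously and irreversibly, and on Vero-grown A2 the prefusion form can be almost gone by then. Sonicated stocks may have little to begin with. Such material still binds motavizumab, which recognizes both conformations, but binds prefusion-specific antibodies such as AM22 poorly. It calls for a timed, gentle harvest followed by immediate use or carefully titrated fixation.

This antigen, however, is an engineered, stabilized trimer. Its mutations restrain that very refolding, so the timescale for virions should not apply. There is no harvest to time, and formaldehyde would add a needless risk of altering epitopes. The technician proceeds as follows.

1. She confirms that the protein is within its recommended storage conditions, as she would for any reagent.
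2. She immobilizes it at one concentration across the plates, then washes and blocks the wells.
3. She adds duplicate serial dilutions of each antibody, starting from equal concentrations. AM22 and motavizumab serve as positive controls, while an irrelevant antibody and wells without antigen define the background.
4. She washes, adds a suitable enzyme-linked secondary antibody, washes again and develops all plates for the same time.
5. She subtracts the background, fits the curves and compares the concentrations giving half-maximal binding.

If the controls behave normally, she can read a weak curve as weak binding to this antigen under these conditions. The ranking describes binding alone, and any claim about neutralization needs its own assay.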